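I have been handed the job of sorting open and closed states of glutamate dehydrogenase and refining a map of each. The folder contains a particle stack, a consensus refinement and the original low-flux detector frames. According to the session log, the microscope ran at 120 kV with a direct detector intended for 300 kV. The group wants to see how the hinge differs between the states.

Classification depends on alignment, and alignment depends on image quality, so I should first find out how these electrons were counted. If everything went to a centroid, the big events are suspect. At this voltage their weak fringes, probably backscattered charge, lead the centroid away from the impact.

Switching those events to their brightest pixels would clearly help. Since I have raw frames, I can do better by leaving each uncertain electron spread out, where it adds less fine-grained noise.

I will gain-correct, threshold and find connected events. Those of one to four pixels keep sub-pixel centroids. Anything bigger gets 1/N on each of its N pixels, regardless of intensity.

That boundary is known for only one camera model. I will check where half-map agreement drops among size-specific reconstructions, holding counts, particles and consensus alignments equal.

Then I need to repeat motion correction, extraction and refinement before classifying. Reusing the old poses could forfeit much of the improvement. I should promise only modest sharpening at the hinge, especially as chromatic aberration remains.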